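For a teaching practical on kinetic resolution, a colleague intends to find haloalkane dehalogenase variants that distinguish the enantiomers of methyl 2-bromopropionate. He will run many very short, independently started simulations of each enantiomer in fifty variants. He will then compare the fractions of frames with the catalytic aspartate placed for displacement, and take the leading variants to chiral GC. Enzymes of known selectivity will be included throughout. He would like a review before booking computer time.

The plan is sound. Near-attack conformation counting does have a known failure: it gets roughly half the major enantiomers wrong for limonene epoxide hydrolase variants with cis-stilbene oxide, where each reacting carbon bears a phenyl ring. A reviewer should therefore look at the substrate, and at whether counting has support for that kind of reaction.

Here the substrate is a small bromoester with no aromatic ring. For dehalogenases acting on small substrates, counts from many very short runs are reported to agree with measured selectivity. His proposal falls within that use, and there is no call for expensive transition-state calculations.

He should use identical distance and angle criteria for the two enantiomers, average the qualifying fractions across runs, and predict that the enantiomer with the higher fraction reacts faster. The known enzymes already provide the ordinary check that any setup deserves, and GC will establish how selective the chosen variants are. A later move to a bulky aryl substrate would need fresh validation.

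He should book the time and run the screen as proposed.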